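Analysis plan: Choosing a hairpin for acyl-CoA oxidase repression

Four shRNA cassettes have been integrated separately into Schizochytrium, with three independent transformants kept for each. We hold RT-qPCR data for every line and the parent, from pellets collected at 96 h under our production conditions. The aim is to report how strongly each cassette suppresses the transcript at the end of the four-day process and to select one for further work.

Target abundance will be normalised to the reference genes to give R. For each transformant, we will compute K = 1 − R_shRNA/R_parent, using the parent from the same run. Each cassette will be summarised by its mean and confidence interval, with transformants as the biological replicates and technical wells averaged beforehand.

We considered whether these values need adjusting for culture age. An adjustment is needed when an early sample stands in for a late one, because hairpin silencing in this host declines during fermentation, possibly owing to its lack of RNA-dependent RNA polymerase. Forecasts from day one are then lowered by around 20 points as a rough allowance. Our pellets were taken at 96 h, the time of interest, so whatever decline occurred is already in the data. Subtracting more would count it twice.

The measured values will therefore be reported unadjusted. Cassettes will be compared by one-way analysis of variance on ΔCq values, and the one with the greatest mean knockdown will go forward. If the leaders cannot be distinguished, we will prefer the one whose transformants agree most closely.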